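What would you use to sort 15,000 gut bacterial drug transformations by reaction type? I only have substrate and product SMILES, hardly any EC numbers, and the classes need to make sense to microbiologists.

I'd use rules based on what changes between substrate and product, because they give nameable classes without training labels. Standardise the structures in RDKit, calculate the formula difference, and locate the change by maximum common substructure. If you use an atom mapper instead, check some additions by eye, since RXNMapper can invent bond changes when co-reactants are missing.

Then write 20 to 30 SMARTS rules for familiar classes, such as azoreduction, nitroreduction, deglucuronidation, ester hydrolysis, dehydroxylation and acetylation. Start with the commonest formula differences, and allow multiple labels and an unclassified bin.

Cluster the leftovers using DRFP reaction fingerprints, and have a microbiologist name the clusters and check about 20 examples per class. If you need enzyme links, compare against Rhea reactions and treat the EC numbers as suggestions.

Watch for missing cleavage products, which can make an azoreduction look like an arbitrary loss of half the molecule.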